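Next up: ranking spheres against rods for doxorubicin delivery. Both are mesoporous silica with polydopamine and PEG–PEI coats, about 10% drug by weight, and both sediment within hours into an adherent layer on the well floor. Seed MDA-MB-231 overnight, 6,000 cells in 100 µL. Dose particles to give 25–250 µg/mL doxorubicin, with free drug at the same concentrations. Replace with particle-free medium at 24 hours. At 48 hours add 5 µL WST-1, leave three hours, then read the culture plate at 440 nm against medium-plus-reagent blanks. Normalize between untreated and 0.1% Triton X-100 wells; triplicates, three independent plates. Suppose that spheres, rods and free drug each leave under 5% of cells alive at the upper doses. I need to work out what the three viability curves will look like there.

My plate reader will count anything that attenuates 440 nm light as formazan. Polydopamine absorbs there, silica scatters, and an adherent layer will largely survive the medium change. Neither my blanks nor my Triton wells contain it.

Is there enough to matter? At 10% loading, I am adding 25–250 µg of particles per well, or about 0.8 mg/cm² at the top dose in a 96-well plate. If a tenth is polydopamine, I roughly estimate several tenths of an absorbance unit to above one. That rivals the untreated signal, while 5% survival contributes only about 0.05–0.1. Even with every cell dead, these wells would look alive. Doxorubicin also absorbs here, but free drug mostly leaves with the medium, whereas particle-bound drug stays.

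I therefore expect free drug to flatten near zero, while both particle curves sit falsely high and probably turn upward with dose, possibly beyond 100%. Any gap between spheres and rods would mainly reflect coating, deposition and scattering. I would transfer the developed supernatant, spun clear, to a fresh plate and subtract identically processed cell-free particle controls, which also capture any reagent reduction by polydopamine. To rank the shapes, I would use lower doses that give partial killing.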